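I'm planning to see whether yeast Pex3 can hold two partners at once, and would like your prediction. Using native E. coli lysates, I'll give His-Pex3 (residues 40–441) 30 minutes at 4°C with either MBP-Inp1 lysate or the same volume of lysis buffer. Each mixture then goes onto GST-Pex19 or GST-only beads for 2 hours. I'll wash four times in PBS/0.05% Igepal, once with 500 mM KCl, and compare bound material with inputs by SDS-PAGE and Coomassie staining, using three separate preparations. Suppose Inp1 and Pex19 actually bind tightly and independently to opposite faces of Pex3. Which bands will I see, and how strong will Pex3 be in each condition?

With tight, independent binding on opposite faces, Pex3 should bridge its two partners. GST-Pex19 will capture it equally well with or without Inp1, and any Inp1 bound to it will come along.

Could the MBP tag or the extra lysate reduce Pex3 capture and imitate competition? MBP adds roughly 42 kDa, but it is tethered to a partner on the far side of Pex3. It would have to reach around and persistently cover the Pex19 site to defeat a tight interaction, which is unlikely. Buffer is not a perfect match for lysate, but both mixtures already contain E. coli proteins from the Pex3 preparation. E. coli has no peroxisomal machinery to supply a specific competitor, and proteolysis is slow at 4°C. The equal volumes keep the Pex3 concentration matched, and tight complexes should largely survive your washes, including one brief high-salt step. None of this is likely to alter the pattern.

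On GST-Pex19 beads with Pex3 plus buffer, expect two main bands: GST-Pex19 at roughly 65–70 kDa and His-Pex3 at roughly 45–50 kDa. With MBP-Inp1 lysate, expect those two plus MBP-Inp1 at roughly 90 kDa. If there is enough Inp1 to occupy most of the Pex3, its band may be darker than the Pex3 band, because Coomassie staining roughly follows mass and the fusion is about twice as heavy. GST-only beads should show GST at about 26 kDa and little else in either condition. The inputs should contain equal Pex3 among the bacterial bands, with MBP-Inp1 only where you added it.

Across your three preparations, I expect the Pex3 band on GST-Pex19 beads to be about equally strong with and without Inp1, with the additional MBP-Inp1 band reflecting the three-protein complex.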